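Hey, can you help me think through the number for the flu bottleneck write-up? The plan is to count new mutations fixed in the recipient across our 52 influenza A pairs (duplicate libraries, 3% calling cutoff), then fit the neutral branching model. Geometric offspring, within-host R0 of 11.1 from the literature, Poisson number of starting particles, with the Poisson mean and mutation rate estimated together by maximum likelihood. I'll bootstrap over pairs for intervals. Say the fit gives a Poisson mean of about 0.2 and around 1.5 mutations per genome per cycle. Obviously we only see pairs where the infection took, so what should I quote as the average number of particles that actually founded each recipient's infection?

I need to separate particles that start from those whose descendants survive. The fitted 0.2 averages over all exposures, including failures, so I have to condition on infection. With geometric offspring and an R0 of 11.1, each lineage dies out with probability 1/11.1, or about 9%. Surviving founders are therefore Poisson with mean 0.2 × 0.91 = 0.182, and excluding zeros gives 0.182/(1 − exp(−0.182)), or about 1.09.

Could mutation use up the founders? At 1.5 mutations per cycle, only about 22% of offspring are unchanged, giving roughly 2.5 unchanged offspring per particle. The original genotype can thus be lost fairly often, but neutral mutants still continue their founder's lineage, so 9% remains the right extinction probability.

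I also wonder about the 3% cutoff hiding a second founder. Under this model, two surviving lineages split the population roughly uniformly, so only about 6% of two-founder infections would have one below the cutoff. That is too few to shift the answer appreciably.

I would quote about 1.1 founding particles per successful infection (1.09 from these inputs), with roughly 91% of infections founded by a single particle under the neutral model. Apply the same conversion to each bootstrap estimate for the interval, and report 0.2 separately as the unconditioned Poisson mean.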